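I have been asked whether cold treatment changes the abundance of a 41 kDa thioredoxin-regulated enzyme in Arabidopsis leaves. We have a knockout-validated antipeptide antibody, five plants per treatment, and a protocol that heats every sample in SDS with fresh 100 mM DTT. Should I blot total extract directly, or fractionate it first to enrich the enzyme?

A band in a crowded mixture will stand for one protein, and anything sharing its position would be counted too. I remember that a protein with six subunits can leave a sizing column just where one with four is expected.

The leaf version would be an apparent enzyme–thioredoxin complex near 53 kDa that is really nonspecific signal at the Rubisco large subunit. That mistake requires an unreduced lane, where this background can rise, and an extra band to interpret. All my samples will be reduced, so disulfide-linked forms will join the monomer at 41 kDa, clear of Rubisco.

Reducing gels are the right tool for abundance, and fractionation would add variable losses. I will load equal amounts of total extract, stay within the linear detection range, and normalise the monomer to total protein.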